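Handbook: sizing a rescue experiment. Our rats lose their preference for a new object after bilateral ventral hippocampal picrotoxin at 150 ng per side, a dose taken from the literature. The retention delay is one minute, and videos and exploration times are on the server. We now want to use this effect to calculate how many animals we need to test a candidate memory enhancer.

1. Rescore videos for wet dog shakes, twitching and convulsions first. This supposedly subconvulsive dose can cause seizure signs in most rats, even unstressed.
2. Compare sample exploration with saline, because reduced sampling can mimic forgetting.
3. If either problem appears, pilot lower doses before calculating numbers, or your "rescue" could simply be anticonvulsant. Even 100 ng can cause both. Laboratories' results differ, so check your animals.
4. Add counterbalanced muscimol before assuming the enhancer must act outside the hippocampus, since dorsal inactivation can impair one-minute recognition.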